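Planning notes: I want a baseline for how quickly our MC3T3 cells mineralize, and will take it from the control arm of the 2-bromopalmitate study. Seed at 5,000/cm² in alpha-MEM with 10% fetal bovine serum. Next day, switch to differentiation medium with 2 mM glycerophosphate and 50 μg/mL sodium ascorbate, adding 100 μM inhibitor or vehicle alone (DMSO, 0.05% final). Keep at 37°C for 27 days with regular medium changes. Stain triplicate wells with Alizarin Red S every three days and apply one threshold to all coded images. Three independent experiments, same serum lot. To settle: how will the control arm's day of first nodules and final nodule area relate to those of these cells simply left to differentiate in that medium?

Let's put the two cultures side by side. They share cells, serum, ascorbate, glycerophosphate and feeding schedule. The control arm never receives inhibitor, so the only difference we need to weigh is 0.05% DMSO for 27 days.

That deserves a moment, because DMSO can promote osteoblast differentiation in MC3T3 cells, which would bring nodules forward and make our baseline too fast. However, clear effects are generally associated with several tenths of a percent to about one percent. We are roughly tenfold lower, at about 7 mM, and medium changes reset that concentration without building it up. To matter, the solvent would have to shift onset by much of a three-day staining interval, or change area by more than the considerable variation between experiments. A slight nudge is possible, but one that large is unlikely.

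We might also wonder whether 2 mM glycerophosphate is enough, since many recipes use 5 to 10 mM. It can support mineralization in a competent subclone, and it limits nonspecific precipitation. Any slowing would apply equally to both cultures, so it cannot separate them.

We should therefore expect the control arm to show its first nodules on the same staining day as cells left in differentiation medium alone, occasionally one sampling point apart, with a final area that matches within experimental scatter. We can use it as our baseline for these cells, this medium and this serum lot, noting the 0.05% DMSO and reporting onset to the nearest three-day interval.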